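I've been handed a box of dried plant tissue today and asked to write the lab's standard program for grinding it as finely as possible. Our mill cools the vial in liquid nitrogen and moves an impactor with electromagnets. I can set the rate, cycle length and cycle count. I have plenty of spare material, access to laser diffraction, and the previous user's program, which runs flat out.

I'm tempted to keep that speed and adjust the timer. But these mills can perform best at a middling rate, and overshooting might double my particle size, a loss that more minutes may never repair.

Rate comes first, then. I'll hold the load constant, use four 3-minute cycles, and test 8, 10, 12 and 15 per second. Whichever minimizes the surface-weighted mean diameter gets a time series, and I'll stop where the gains flatten. Since the effect is sparsely documented, I'll rerun the leading rate and those either side on new portions.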